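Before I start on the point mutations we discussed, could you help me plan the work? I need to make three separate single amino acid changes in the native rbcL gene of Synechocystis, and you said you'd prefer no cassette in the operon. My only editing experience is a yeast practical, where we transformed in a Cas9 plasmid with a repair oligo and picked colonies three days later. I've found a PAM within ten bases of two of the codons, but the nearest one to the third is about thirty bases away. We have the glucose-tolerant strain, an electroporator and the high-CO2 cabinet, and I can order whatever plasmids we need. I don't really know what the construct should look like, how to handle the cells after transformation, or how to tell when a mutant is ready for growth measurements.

Build one RSF1010-based plasmid per mutation, carrying Cas9, a guide and a repair template with 350 bp to 1 kb arms. Drive Cas9 from Ptrc with its 5′ UTR, the constant region and riboswitch B, since leak kills transformants and weak expression leaves chromosomes unedited. Add nickel-inducible PnrsB driving LVA-tagged MazF toxin, because RSF1010 otherwise persists. Allow two to three months.

- Include a silent PAM-disrupting change. Thirty bases is workable, but some clones will miss the codon change, so screen more or look for a closer Cas12a site.
- Electroporate, recover for 24 hours without antibiotic, then select without inducer at 30 °C in modest light. Expect colonies in one to two weeks, and try conjugation if none appear.
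- Plate dilutions on 0.25 mM theophylline and screen green survivors after 10 to 14 days. Keep cells in high CO2 throughout so impaired mutants survive.
- Synechocystis carries many chromosome copies, so restreak on inducer until sequencing shows no wild-type peak, priming outside the arms.

Start growth measurements after curing on nickel without antibiotic, confirming plasmid loss and resequencing. Compare three independent clones with a silent-change-only control.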